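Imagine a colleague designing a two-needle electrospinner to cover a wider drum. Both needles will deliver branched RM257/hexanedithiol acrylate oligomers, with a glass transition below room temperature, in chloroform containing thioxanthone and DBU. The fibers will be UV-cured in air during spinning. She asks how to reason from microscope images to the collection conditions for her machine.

Washing in dichloromethane removes uncured material, so images taken afterward show what the network retained. Electron microscopy records fiber shape, and polarized microscopy records mesogen alignment. Either can fail alone, so she needs both.

Softness suggests collecting cool, yet infrared warming of the collector improves both properties in this chemistry. She should therefore start with a lamp holding the drum near 50 °C. To isolate its contribution, she should spin the same solution unheated, changing nothing else. If the warmed mat is worse after washing, she lowers the temperature; otherwise she keeps it.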